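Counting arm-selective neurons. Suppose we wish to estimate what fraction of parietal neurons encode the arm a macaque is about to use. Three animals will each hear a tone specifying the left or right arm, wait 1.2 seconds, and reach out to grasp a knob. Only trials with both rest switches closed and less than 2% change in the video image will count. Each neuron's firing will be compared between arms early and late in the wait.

A simple count assumes that accepted trials are motionless. Yet motion below such a threshold can reveal the instructed side. This is documented in a lone macaque, and it is one possible explanation for brief tuning after the cue.

Before counting, therefore, save continuous motion and express it relative to a pre-tone baseline. For each animal, predict the arm from accepted trials with a cross-validated linear classifier spanning cue and delay, and compare its accuracy with shuffled-label runs. If it reliably beats them, count selective neurons again in trials matched for motion and in random subsets of the same size. The latter matter because fewer trials yield fewer significant neurons.

Is this sure to isolate planning? No. Decoding only flags a possible confound, matching covers only what the camera sees, and surviving tuning could be a response to the tone.

Report the ordinary fraction for animals whose motion is uninformative. For the rest, report tuning lost only under matching as movement-linked, and count the neurons that stay tuned as candidates for cue or selection coding.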